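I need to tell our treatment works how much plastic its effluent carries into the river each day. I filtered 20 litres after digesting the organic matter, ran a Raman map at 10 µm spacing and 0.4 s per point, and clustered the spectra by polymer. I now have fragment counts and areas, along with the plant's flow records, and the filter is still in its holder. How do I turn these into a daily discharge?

Recount before scaling up. Brief exposures leave weak spectra unassigned, especially along edges, so your map may hold only half the fragments and a third of their area.

Photograph the filter in darkfield, outline the particles automatically, and validate those outlines against hand-marked images. Identify each particle with about 20 s of signal near its centre. Then multiply the confirmed plastic count, and its summed optical area, by the daily flow in litres divided by 20.

Findings differ between laboratories, so compare mapped and optical totals on your filter instead of applying a fixed correction.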